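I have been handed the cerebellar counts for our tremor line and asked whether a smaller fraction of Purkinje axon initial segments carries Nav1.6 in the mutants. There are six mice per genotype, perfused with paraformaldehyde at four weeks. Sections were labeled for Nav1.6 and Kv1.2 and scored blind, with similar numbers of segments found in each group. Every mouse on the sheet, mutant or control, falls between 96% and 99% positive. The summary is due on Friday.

A hurried count can report channel loss when the stain has merely failed to reveal the channel. That risk arises when paraformaldehyde or a weak antibody leaves segments looking negative, possibly more often in one genotype. If I had a mutant deficit, or controls well short of complete labeling, I would restain with glyoxal and a better antibody before believing it.

Here, though, every animal is already near the ceiling. There are hardly any negatives for masking to explain, so detection was adequate for this question and I have no reason to request new tissue. The segments were also located with Kv1.2, whose pinceau signal is easier to follow than ankyrin-G in the crowded granule layer.

I will use the existing counts, calculate 100 × positive segments / identified segments for each mouse, and report the genotype difference with its confidence interval. My summary will say that nearly all segments carry Nav1.6 in both groups. I will make no claim about channel amount or sodium current, which these counts do not measure.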